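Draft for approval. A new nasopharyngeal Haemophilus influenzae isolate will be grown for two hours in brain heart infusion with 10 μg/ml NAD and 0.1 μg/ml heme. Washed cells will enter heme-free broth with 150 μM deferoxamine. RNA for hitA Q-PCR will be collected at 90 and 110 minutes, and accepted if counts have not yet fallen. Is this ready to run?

Comments. The acceptance rule takes survival as proof of good condition. However, what a culture has been through can impair it without reducing its numbers. Mouse melanoma cells that were once overcrowded, for instance, form tumours poorly despite excellent viability, probably because they have matured.

Here the history is a heme-poor seed, and this isolate's tolerance is unknown. The rule could admit samples whose scatter conceals induction. Sensitive strains can give RNA too erratic for Q-PCR at peak counts, probably as their reserves run out, even when little death follows. Please add a pilot.

1. Prepare seeds at several heme levels, including 0.1 and 2 μg/ml.
2. Count every 30 minutes through 150 minutes of depletion.
3. Treat any reproducible decline, however modest, as a warning about both earlier samples.
4. Compare RNA and transcript yields across independent cultures at each sampling time.
5. Use the lowest level giving sustained viability, consistent RNA and clear regulation, starting from about 2 μg/ml if the isolate is sensitive.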